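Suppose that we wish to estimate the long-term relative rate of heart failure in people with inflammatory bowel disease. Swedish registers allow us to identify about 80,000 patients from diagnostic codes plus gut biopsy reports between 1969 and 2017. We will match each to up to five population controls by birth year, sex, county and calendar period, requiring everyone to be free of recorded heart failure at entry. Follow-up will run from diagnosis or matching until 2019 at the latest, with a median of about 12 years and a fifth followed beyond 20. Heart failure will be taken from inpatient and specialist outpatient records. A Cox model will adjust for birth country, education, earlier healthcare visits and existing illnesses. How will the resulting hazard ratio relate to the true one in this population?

Your outcome is a specialist's recorded diagnosis, so it responds both to heart failure and to the chance of being examined. If bowel disease had no effect on the heart, investigations around diagnosis could still uncover cases that stayed hidden in controls. You would then see an early spike, followed by a hazard ratio returning to about one, or briefly below it as controls caught up.

How much could that move your estimate? With a median of 12 years and heart failure rising steeply with age, the first year should hold only a small share of events. As a rough illustration, if it holds 5% and detection inflates those by half, the overall ratio rises by only 2–3%. Many of those diagnoses would merely be brought forward, since heart failure usually progresses until it needs care.

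Continuing contact could matter for longer, because mild cases managed in primary care escape your records more easily in controls. However, bowel follow-up involves endoscopy and blood tests rather than routine cardiac imaging, and your adjustment for earlier visits absorbs some of the difference in care-seeking. A substantial false excess would require sustained extra detection over decades, which seems unlikely for a largely symptomatic condition.

I would expect your hazard ratio to be close to the true long-term relative rate, with at most a slight upward bias from detection. Excluding the first year and restricting to admissions with heart failure as the main diagnosis should change it little. The design suits your question as it stands.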